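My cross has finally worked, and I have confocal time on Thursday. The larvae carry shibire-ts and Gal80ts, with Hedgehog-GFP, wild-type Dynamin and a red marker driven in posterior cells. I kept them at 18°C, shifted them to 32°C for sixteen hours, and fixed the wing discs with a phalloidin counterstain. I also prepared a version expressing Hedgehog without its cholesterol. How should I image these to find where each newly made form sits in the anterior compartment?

Most people would start at the basal membranes, where constitutively expressed Hedgehog gathers after a Dynamin block. That pattern comes from tissue already loaded with protein, and it predicts yours poorly. Because you started expression and the block together, expect the cholesterol-modified form in separate puncta, tending apically with some lower down, and no basal coating. Expect the cholesterol-free form along apical surfaces and in the lumen.

On Thursday, run every stack from above the lumen through the base, stepping about 0.5 µm. Look at XZ projections first and let them determine your figure planes, probably apical and subapical ones. This matters because the apical tendency is only a qualitative observation. Take care not to score expressing peripodial cells as receiving tissue.

Set thresholds using unshifted siblings, and compare puncta with cortical phalloidin before calling any internal. Describe the cholesterol-free signal without counting particles, as it is too continuous.

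Add unblocked and constitutively expressing controls when you can. If your induced discs show unbroken basal outlines, look for leaky expression at 18°C.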